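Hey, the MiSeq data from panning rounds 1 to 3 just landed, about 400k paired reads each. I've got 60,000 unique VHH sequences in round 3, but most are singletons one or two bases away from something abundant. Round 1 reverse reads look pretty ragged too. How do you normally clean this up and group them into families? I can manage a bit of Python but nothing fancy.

Those singletons are mostly PCR and sequencing errors, so your real diversity is far below 60,000. I'd merge, filter and denoise, then group by CDR3.

Remove primers with cutadapt and merge pairs with fastp or VSEARCH. Trim the ragged reverse tails only lightly, because a VHH of around 400 bases needs the length to keep at least 20 bases of overlap. Filter after merging, at one or two expected errors per read. If round 1 merges badly, count CDR3s from whichever read covers them well, treating all rounds alike, or resequence it if that is the poor read.

Pool the rounds and run VSEARCH's cluster_unoise, which folds rare variants into abundant neighbours, followed by uchime3_denovo for chimeras. The default minimum of eight reads is fine for finding leads. Map each round's reads back for counts, translate, and drop stops and frameshifts.

Extract CDR3s with ANARCI. In Python, work down from the most abundant sequence, adding each to a family if its CDR3 has the same length and at least 80% identity to the founder, and otherwise starting a new one. For a synthetic library, compare all three CDRs.

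Rank families by round 3 frequency and enrichment over earlier rounds, adding a pseudocount of one. Order the commonest member of the top 20 to 40, including a few rare but fast risers.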